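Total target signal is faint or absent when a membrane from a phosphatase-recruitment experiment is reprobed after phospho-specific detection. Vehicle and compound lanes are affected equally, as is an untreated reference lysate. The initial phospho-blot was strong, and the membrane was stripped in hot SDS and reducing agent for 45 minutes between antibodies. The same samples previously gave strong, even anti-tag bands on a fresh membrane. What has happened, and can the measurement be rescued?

The strip has most likely removed the target from the membrane or damaged its epitope. Forty-five minutes in hot SDS and reducing agent is harsh, and loss in the untreated reference, together with good bands on a fresh membrane, points to processing rather than biology. The measurement is recoverable if you have lysate left, but probably not from this membrane.

1. Check what remains with a total protein stain, bearing in mind that blocker adds background. Weak or absent lanes support protein loss, which cannot be reversed. Visible lanes leave epitope damage or a detection problem possible.
2. If protein remains, wash six times for 10 minutes in TBST, since residual SDS and reducing agent can inactivate antibodies. Reblock and probe overnight at 4 °C with fresh antibody, ideally against another epitope. Include an unstripped reference blot to check the antibodies and substrate. Treat any recovered signal as qualitative, because stripping losses can be uneven.
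3. For quantification, rerun the samples and detect phospho and tag together, using primaries from different species and 680 and 800 nm secondaries. Check each antibody alone once for interference, and include a twofold dilution series to confirm linearity.
4. If you only have ECL, run duplicate gels from the same sample tubes, one for phospho and one for total. Normalise each to its own total protein stain before taking the ratio.

If no lysate remains, the original phospho-blot is still usable provided it wasn't saturated. You can compare it with the earlier anti-tag blot of the same samples, ideally correcting each for loading, and state that they were separate membranes. Don't divide by the faint reprobed bands, as small errors there will produce large apparent changes in phosphorylation.

Should you need to strip in future, use PVDF, image total protein first, and start with two 10 minute washes in glycine stripping buffer at pH 2.2. Confirm removal with secondary alone before reprobing.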